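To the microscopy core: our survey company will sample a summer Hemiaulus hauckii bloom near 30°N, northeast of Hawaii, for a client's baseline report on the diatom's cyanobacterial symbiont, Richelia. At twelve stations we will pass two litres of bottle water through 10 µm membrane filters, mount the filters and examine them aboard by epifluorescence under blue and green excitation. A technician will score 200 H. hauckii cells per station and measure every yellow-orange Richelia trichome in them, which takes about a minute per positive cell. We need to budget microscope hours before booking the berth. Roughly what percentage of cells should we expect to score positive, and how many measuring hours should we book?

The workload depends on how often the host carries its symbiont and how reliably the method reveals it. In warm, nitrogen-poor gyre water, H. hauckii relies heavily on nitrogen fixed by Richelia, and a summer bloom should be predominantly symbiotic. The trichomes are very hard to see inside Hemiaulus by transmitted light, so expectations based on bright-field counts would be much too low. What if the filters came back with plenty of hosts and no orange trichomes? The protocol could not distinguish absent symbionts from undetected ones, because colour on a membrane is its only test. Separating them would require opening some cells and looking for the trichomes themselves.

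Nothing about Richelia's usual pigments predicts that outcome. That it is the likely one here has been found experimentally: near 30°N, the H. hauckii symbiont tends to fluoresce red and is lost against the filter, although almost every host carries it. The colour has no established explanation, and this knowledge is local. Living cells, slightly crushed on a slide and teased apart, reveal the trichome and its terminal heterocyst.

Expect few or no positives on the filters, and so negligible measuring time by that method. Budget instead for scoring by morphology in freshly netted cells crushed on glass. Twelve stations of 200 cells, nearly all positive, need about 40 measuring hours before handling is added. Examine the first station both ways to confirm the discrepancy, and time those slides, since dissection may add considerably to the total.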